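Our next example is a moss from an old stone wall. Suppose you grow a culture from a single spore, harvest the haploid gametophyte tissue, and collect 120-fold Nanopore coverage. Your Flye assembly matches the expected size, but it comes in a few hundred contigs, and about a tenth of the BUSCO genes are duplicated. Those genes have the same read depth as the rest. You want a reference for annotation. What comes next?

Reads from two divergent haplotypes can make an assembler write a locus twice and break the contigs around it. When that happens and one purge is insufficient, we remove the haplotigs' reads and reassemble in rounds. But look at our material. A haploid culture from one spore carries just one haplotype. These duplicates, at full depth, are most likely real paralogs, and the breaks probably reflect repeats. Throwing away their reads would risk erasing genes. So you proceed normally: screen for contaminants, polish with the complete read set, and annotate.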